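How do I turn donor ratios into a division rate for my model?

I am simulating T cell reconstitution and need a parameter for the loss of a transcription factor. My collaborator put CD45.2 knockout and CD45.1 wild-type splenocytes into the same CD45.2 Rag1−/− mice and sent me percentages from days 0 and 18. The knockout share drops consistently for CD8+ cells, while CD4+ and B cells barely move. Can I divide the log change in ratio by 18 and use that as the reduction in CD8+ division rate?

That would assign the whole difference between two mouse strains to your transcription factor. A transfer like this can favor CD45.1 CD8+ cells by a factor of two to ten when both donors are wild type, leaving CD4+ and B cells untouched. Your true parameter could be zero.

Ask whether wild-type CD45.2 donors, ideally littermates, were run against the same competitors in the same experiments, with matching hosts, sex, dose and sampling day. If so, calculate this for each recipient's CD8+ cells:

L = log2[(CD45.2/CD45.1 on day 18)/(CD45.2/CD45.1 on day 0)]

Regress L on genotype with experiment as a block. The knockout-minus-control coefficient estimates the gene's effect, provided strain and gene effects multiply. Carry its confidence interval into your simulation.

If that group is missing, request a new transfer. Don't borrow a correction from the range above, which is wide and rests on little evidence.

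Even the adjusted value describes only relative recovery. To assign it to division, you need absolute counts and measurements of proliferation and death.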